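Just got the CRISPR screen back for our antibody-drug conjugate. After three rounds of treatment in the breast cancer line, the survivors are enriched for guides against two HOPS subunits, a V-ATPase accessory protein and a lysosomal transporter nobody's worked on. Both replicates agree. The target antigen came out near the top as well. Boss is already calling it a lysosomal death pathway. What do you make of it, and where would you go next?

It looks like you've mapped the drug's delivery route. The antigen gets it in, HOPS gets it to lysosomes, and acidification supports the proteolysis that frees the payload. Losing any of these would protect cells without a special death pathway. The transporter is the exciting hit, because it may export the payload, as SLC46A3 does for the T-DM1 catabolite. That's especially plausible if your linker is noncleavable.

I'd make individual knockouts with two guides each and compare dose responses to the conjugate and a cell-permeable form of the payload over about five days. Resistance only to the conjugate means delivery. Resistance to both suggests something downstream, and would justify testing your boss's idea with galectin-3 puncta, using LLOMe as a positive control. Avoid using a charged catabolite as the free drug, since it enters cells poorly.

Then locate each block with surface antigen staining, labeled antibody trafficking to LAMP1 compartments, and LysoTracker plus DQ-BSA for lysosomal function. If those are normal in the transporter knockout, measure the catabolite by LC-MS in lysosomal and cytosolic fractions, as whole-cell totals can hide trapping.

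Lysosomal buildup that reverses with guide-resistant cDNA would make a strong case for an exporter. Trying the same antibody with another linker and payload would then tell you whether that resistance can be bypassed.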